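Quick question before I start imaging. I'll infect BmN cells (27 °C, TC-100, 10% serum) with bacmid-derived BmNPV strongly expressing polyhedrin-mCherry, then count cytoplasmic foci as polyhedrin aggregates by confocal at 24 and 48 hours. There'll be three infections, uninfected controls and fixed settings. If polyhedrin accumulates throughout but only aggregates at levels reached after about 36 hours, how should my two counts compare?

If your counts turned out misleading despite clean controls, I would first suspect that some red foci weren't polyhedrin aggregates. Uninfected cells contain no mCherry, so they can't reveal what the tag does. mCherry survives in lysosomes and can form puncta there, and a fusion can cluster differently from the native protein. To erase your difference, though, those puncta would have to be about as numerous at 24 hours as all foci at 48. That is unlikely, since mCherry is largely monomeric and, assuming the usual very late polyhedrin promoter, expression is only getting going at 24 hours. A matched mCherry-only virus would help establish what the later foci are.

The other place I'd look is the counting. By 48 hours the nucleus is swollen, much polyhedrin may be inside it, and cytoplasmic foci may merge or saturate the detector. Some heavily infected cells may also detach. These effects could reduce the late count, but would have to remove nearly all of it to match a pre-aggregation baseline. Most BmN cells should still be intact then. Use a nuclear stain and z-stacks, and choose your fixed settings on a 48-hour sample.

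You should see few or no cytoplasmic foci at 24 hours, with mostly faint, diffuse signal, and clearly more at 48 hours. Report foci per infected cell and the fraction of infected cells with foci. The two time points will bracket the onset of aggregation, although they won't pin it to 36 hours.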